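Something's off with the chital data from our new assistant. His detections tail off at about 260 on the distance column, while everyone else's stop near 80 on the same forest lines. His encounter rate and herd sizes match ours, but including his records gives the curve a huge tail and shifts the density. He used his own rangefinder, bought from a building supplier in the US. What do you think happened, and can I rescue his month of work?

His rangefinder was almost certainly reading in feet. 260 feet is 79 metres, just where everyone else's detections stop, so his month should be fully recoverable.

To confirm, have him range a tree at a taped 20 metres without touching the settings. It should read about 66. Ask whether he ever switched units or estimated close animals by eye in metres, since those records need separate handling.

Keep the original column, multiply his readings by 0.3048, and recalculate any perpendicular distances derived from them. His histogram should then resemble the team's, and you can refit with your usual truncation. Convert from the raw file so that you recover any records previously cut as too distant, then set the device to metres and note the date.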